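# Nutritional defects in fungal mutants selected on minimal medium

In *Fusarium oxysporum*, Agrobacterium-mediated transformation followed by selection on minimal Czapek-Dox agar (CDA) yields some mutants that later barely grow on CDA, or grow only on rich potato dextrose agar (PDA). Assuming that selection removed auxotrophs therefore risks counting nutritional defects as specific screen hits. Untransformed hyphae and bacteria may feed these mutants during selection, but this has not been shown.

Among hits with reduced disease, expect somewhat under half to have a growth defect, more often among strong hits than mild ones. That includes slight and general defects, so it is not an auxotroph rate. Even completely non-pathogenic mutants can grow normally.

Whenever poor growers score as hits more often than other strains, screening concentrates them. Their share of hits is f × p / h, where f is their frequency in the collection, p their chance of scoring, and h the overall hit rate.

The problem is known in one strain selected with hygromycin and screened on tomato. Whether it extends to other fungi, other transformation methods or metabolite screens is not established. Ruling out auxotrophy is reasonable once purified strains grow normally alone on unsupplemented CDA.

One workable check starts with bacteria-free, single-spore cultures of each hit and the parent, raised on rich medium. Spot 2 μl of washed conidia at 10^7/ml, well apart, on PDA, antibiotic-free CDA and sole-carbon plates. Compare colony diameter and appearance after 7 days at 25°C.

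Sole-carbon plates contain 0.17% Yeast Nitrogen Base (without amino acids or ammonium sulfate), 50 mM KNO3, 1.5% agar and 1% sucrose, glycerol, ethanol, malic acid or citric acid, with the acids at pH 6.0.

- If growth is normal throughout, auxotrophy is unlikely, so proceed with the hit.
- If growth is normal on PDA but poor on CDA, first try adding amino acids, vitamins and nucleobases, pooled and then singly, and replacing nitrate with ammonium. See whether both growth and the screened trait return. Do not infer a biosynthetic gene from this pattern alone, because peroxisome mutants can also show it.
- If growth is poor only on certain carbon sources, suspect a utilization defect.
- If growth is poor everywhere, treat the defect as general and account for biomass when judging the trait.

For any hit you pursue, confirm the gene by complementation or independent deletion. If you cannot run the growth check, keep nutritional defects open as an explanation and hold off calling the hit specific.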